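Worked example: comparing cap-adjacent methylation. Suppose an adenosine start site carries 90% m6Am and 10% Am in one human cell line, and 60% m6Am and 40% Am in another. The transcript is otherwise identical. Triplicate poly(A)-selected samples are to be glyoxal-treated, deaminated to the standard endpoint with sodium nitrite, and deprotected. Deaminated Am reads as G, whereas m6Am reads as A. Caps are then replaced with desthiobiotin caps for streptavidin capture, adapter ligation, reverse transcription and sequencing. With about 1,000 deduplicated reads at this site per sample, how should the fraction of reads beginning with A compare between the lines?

About 90% of reads should begin with A in the first line and about 60% in the second, a difference of roughly 30 percentage points.

Nitrite deaminates the unmethylated adenine of Am to hypoxanthine, which pairs with C during reverse transcription and is therefore read as G. The N6 methyl group of m6Am prevents this conversion, so it is still read as A. Cap replacement and capture select genuine 5′ ends, and deduplication makes each read represent approximately one molecule. Of 1,000 reads, we therefore expect about 900 A and 100 G in the first line, and 600 A and 400 G in the second.

Could folding shield the first nucleotide, leaving Am unconverted and making it look methylated? Protection would require structure that survives the treatment. Glyoxal modifies the pairing face of guanosine and disrupts base pairing, the terminal nucleotide is usually accessible anyway, and the reaction is taken to its standard endpoint. The transcript also has the same sequence in both lines, so any residual protection should be similar.

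We can put a size on the effect. If, for illustration, 5% of Am escaped conversion, the first line would read 90% + (0.05 × 10%) = 90.5% A, and the second would read 60% + (0.05 × 40%) = 62% A. The gap would shrink only from 30 to 28.5 points, leaving the conclusion intact.

Sampling error is also small. With 1,000 independent molecules, the binomial standard error is roughly 1 percentage point at 90% and 1.5 points at 60%. Biological variation may add some scatter, but the triplicates should separate clearly.

The fraction of reads beginning with A thus estimates m6Am occupancy directly, and it will be about 1.5 times as high in the first line.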